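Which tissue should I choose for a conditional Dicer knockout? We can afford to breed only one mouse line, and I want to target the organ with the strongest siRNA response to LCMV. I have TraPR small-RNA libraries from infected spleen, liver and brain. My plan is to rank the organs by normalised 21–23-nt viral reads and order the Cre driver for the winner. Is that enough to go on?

Your winner might simply be richest in viral 5′-end fragments, which seem mostly not to need Dicer. They carry an untemplated G, come through TraPR, and tail from 20 nt into your range. Realign with soft clipping, measure full read lengths, and separate reads starting at a terminus with that G. Leave other terminal reads in, as probable siRNAs gather there. Rank organs by 21–23-nt reads per million host miRNA reads, with and without the separated group, since its contribution is not established. Before ordering mice, look for a 22-nt peak on both strands.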